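## Stripping and reloading SOD1 changes more than its metals

Human superoxide dismutase 1 (SOD1) that is stripped with EDTA at low pH and reloaded with zinc and copper salts loses most of its free cysteine labeling, compared with protein as isolated from yeast. Reloaded protein reportedly can have full metal content and activity, yet fail to aggregate where as-isolated protein does.

It is tempting to take full metal content and activity as proof that only the metals differ. Neither measures thiols, so you risk crediting metals with an effect of the preparation.

Labeling loss occurs in wild-type SOD1 and at least one ALS mutant. With other loading methods or proteins, check thiols before assuming they survive.

## Oxidized cysteine or protective metals?

Metals do protect wild-type SOD1 at neutral pH without reductant, where metal-free (apo) protein forms amyloid and as-isolated protein does not. The doubt concerns the extra resistance of reloaded protein.

Cysteine oxidation is the likely explanation for the lost labeling. That it is irreversible or blocks aggregation is unproven. Full metal loading could instead explain the resistance, since some as-isolated wild-type protein carries only about a quarter of its full copper.

Free cysteines are not always needed for aggregation. Mutating them away prevents amyloid formation in otherwise normal apo SOD1 at pH 7 without reductant or denaturant, but not in some apo ALS mutants or in strongly reduced as-isolated protein.

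## Measure thiols alongside metals

By default, report both metal occupancy and thiol labeling for apo, reloaded and as-isolated samples.

One workable assay uses 5 kDa maleimide-PEG, which shifts labeled chains on a gel. Incubate 0.5 mg/ml protein with 3 mM fresh reagent in 50 mM MOPS, 0.1 M NaCl and 1% SDS at pH 7 and 37 °C for 3 hours, then run SDS-PAGE. This can undercount buried cysteine and does not identify the modification.

Comparing apo with as-isolated protein is a workable way to avoid reloading. It is not known to be more accurate, and it cannot tell you how fully metalated SOD1 behaves.

## Strip again before crediting the metals

If reloaded protein will not aggregate where as-isolated protein does, dialyze an aliquot extensively against 0.1 M sodium acetate and 10 mM EDTA at pH 3.8. Confirm metal loss and repeat the labeling. Retest aggregation under the conditions where it failed, with the original apo-protein as a positive control.

If aggregation returns, credit the metals, but only in the modified protein unless labeling also returns. If only the original apo-protein aggregates, treat the reloaded preparation as lastingly altered, and switch to as-isolated protein with its metal occupancy stated.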